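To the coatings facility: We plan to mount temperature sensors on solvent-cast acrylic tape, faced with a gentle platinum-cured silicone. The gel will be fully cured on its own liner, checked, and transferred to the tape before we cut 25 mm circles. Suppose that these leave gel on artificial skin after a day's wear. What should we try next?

Reply: Residue usually suggests undercured gel, but your cure will already have been verified. I would look at the joint, made by light contact and later loaded by peeling. A layer can sit securely until handling asks more of its grip. Weakly adherent cultured cells, for instance, tend to yield less product after a rinse, probably in part because it loosens them.

Your gel may hold the artificial skin better than it holds the tape, so you could reject a perfectly good adhesive. This happens with one acrylic drug matrix; for your tape it remains a suspicion.

Try curing liquid silicone directly on the tape, before fitting the sensors. Dry the acrylic to less than 1% solvent, apply 15–20 mg/cm², treating 10 as borderline, and start with 20 minutes at 80 °C. Peel these alongside laminated circles. If anchoring is the problem, direct coating should leave less gel behind.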